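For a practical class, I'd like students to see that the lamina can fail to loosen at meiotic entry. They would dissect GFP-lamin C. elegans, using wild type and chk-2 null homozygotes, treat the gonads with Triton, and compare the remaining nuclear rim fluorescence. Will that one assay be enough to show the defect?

Triton extraction is the usual first choice, and here it is enough. You need rim-to-interior ratios from unextracted gonads when a partial phosphorylation mutant might extract normally and pass unnoticed. Your worms lack CHK-2 altogether, so their early meiotic lamin plainly resists detergent.

Use 0.5% Triton X-100 in PBS for 5 min, fix in 2% formaldehyde for 10 min, and image within 24 h. Have students express early meiotic rim signal as a percentage of mitotic rim signal, avoiding later nuclei. Run the class as planned.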